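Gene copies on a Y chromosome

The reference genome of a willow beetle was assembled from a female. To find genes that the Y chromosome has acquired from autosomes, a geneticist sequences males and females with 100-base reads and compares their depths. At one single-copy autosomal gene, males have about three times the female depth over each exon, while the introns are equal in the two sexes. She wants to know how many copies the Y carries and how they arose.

It is tempting to conclude that spliced RNA was copied into the Y. Yet complete duplicates give the same profile if their introns have diverged until short reads no longer align. Sharp steps at exon edges settle nothing, because conservation can also end there.

First divide each sample's depth by its genome-wide mean, and calculate the male-to-female ratio R separately for exons and introns. Extra copies number about 2R − 2, using the exons, which gives four here. Check that poor female coverage has not inflated R.

Structure requires long reads, aligned twice. With a genomic aligner, excess male depth throughout the gene, with variants concentrated in introns, indicates complete duplicates. Then realign candidate reads, including clipped and unmapped ones, with a splice-aware tool such as GMAP. Reads joining exons directly support retrocopies, which the first pass can miss entirely.

Accept a structure that explains all the alignments and recurs in other males. Until then, report amplified exons, consistent with either retrocopies or complete copies with divergent introns.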